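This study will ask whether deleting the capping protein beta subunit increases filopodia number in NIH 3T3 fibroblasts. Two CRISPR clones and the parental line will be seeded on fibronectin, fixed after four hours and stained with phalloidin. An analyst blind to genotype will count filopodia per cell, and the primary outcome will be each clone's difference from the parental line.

All three lines will also be seeded on poly-L-lysine, with serum and timing matched, and fixed gently. This arm is required because fibronectin masks the phenotype: NIH 3T3 knockouts build excess stress fibers and focal adhesions there, although they produce numerous filopodia on weakly adhesive surfaces. Differences from parental cells will be estimated separately for each coating, and movies will distinguish outgrowth from retraction fibers. A null on fibronectin alone will not support a negative conclusion. A clear excess on either coating will be reported as induction on that coating.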